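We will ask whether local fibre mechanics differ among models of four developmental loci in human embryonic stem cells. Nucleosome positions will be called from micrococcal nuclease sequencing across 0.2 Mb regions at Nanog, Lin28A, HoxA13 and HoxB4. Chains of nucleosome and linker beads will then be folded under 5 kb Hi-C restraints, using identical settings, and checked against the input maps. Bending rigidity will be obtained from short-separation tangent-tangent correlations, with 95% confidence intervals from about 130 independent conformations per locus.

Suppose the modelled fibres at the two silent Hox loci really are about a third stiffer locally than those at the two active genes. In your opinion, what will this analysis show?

Your readout responds to how quickly the modelled chain loses its direction along its contour. That reflects the bending potential, but also linker lengths, nucleosome packing and any bends imposed by restraints. Identical settings can therefore give different effective stiffnesses, since each locus has its own nucleosome map. If the fibres were locally alike, their initial decays should nearly coincide, with differences in looping emerging mainly at longer separations.

One concern is that the estimator could determine the result. A nucleosome chain is not an ideal worm-like chain, so an initial slope and an exponential fit can return different rigidities. To erase your difference, however, the method would have to underestimate the Hox values by about a quarter relative to the active ones. With the same tangent definition and short fitting window, most of the bias should be shared. It could alter the ratio somewhat, but is unlikely to remove or reverse it.

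Loops could also mimic softness by forcing the chain to turn. Your restraints act at 5 kb, roughly 25 nucleosomes, and above, so their contribution over the first few beads should be modest beside the supposed effect. As a rough illustration, a correlation of 0.50 at an active locus becomes about 0.59 when persistence length rises by a third. Each conformation contributes hundreds of local segments, so 130 independent conformations should determine that correlation to about 0.01 or better.

I expect HoxA13 and HoxB4 to show slower initial decay and bending rigidities roughly 1.3 times those of Nanog and Lin28A, with confidence intervals that separate the two pairs. That would establish a difference in the effective local stiffness of these models. Agreement with the input Hi-C maps would not by itself establish the same mechanics in cells.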